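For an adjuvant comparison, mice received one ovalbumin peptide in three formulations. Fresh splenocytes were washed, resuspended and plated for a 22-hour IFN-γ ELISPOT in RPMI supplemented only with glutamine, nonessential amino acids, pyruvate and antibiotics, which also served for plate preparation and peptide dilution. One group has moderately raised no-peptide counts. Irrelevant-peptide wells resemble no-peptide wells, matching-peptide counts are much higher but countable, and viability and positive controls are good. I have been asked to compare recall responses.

Spots appear wherever a cell releases IFN-γ during incubation, whether it arrived already secreting or met a stimulus in the well. My no-peptide counts therefore cover everything except the added peptide.

When just one group has extra background, I consider whether its immunization primed cells against something in the culture medium. That can happen with proprietary serum-free products containing albumin or other proteins, and I would check it by running the same cells in base RPMI. Here, though, the cells were already handled and assayed in base RPMI with no added protein. There is no proprietary supplement to remove, so I have no reason to compare media. The incubation was also under 24 hours, and the controls show functional cells.

I will go ahead normally. For each mouse, I will average replicate wells and subtract no-peptide spots from matching-peptide spots. Then I will compare formulations, treating the mouse as the experimental unit. I will show background alongside those results and describe the raised counts as greater spontaneous secretion in culture.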